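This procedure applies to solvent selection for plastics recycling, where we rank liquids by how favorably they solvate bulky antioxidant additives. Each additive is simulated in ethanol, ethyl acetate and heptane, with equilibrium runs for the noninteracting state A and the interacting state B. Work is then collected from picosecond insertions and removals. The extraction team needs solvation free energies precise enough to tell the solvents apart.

1. Retain soft cores and add enveloping distribution sampling: U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], with β = 1/kT. Linear coupling alone can strand solvent inside the additive, and its late expulsion wastes work.

2. Obtain each end state's mean μ and standard deviation σ of ΔU = U_B − U_A, using the switching energies. Repeat for every solvent, and check that singular overlaps do not dominate, since they would distort the settings.

3. Move the offset as E = (1−λ)μ_A + λμ_B, and start from s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). This is the decisive step. Negative s draws ΔU toward the advancing offset, so stranded solvent meets stronger repulsion and leaves sooner.

4. Vary λ linearly in each direction, including the offset's contribution to the work. Add E(1) to the A-to-B Bennett acceptance ratio estimate to restore the true endpoint.

5. Run a linear pilot too, because the molecular evidence covers only water and one force field. Tune the factor −10, and keep whichever path gives the lower (⟨W_forward⟩ + ⟨W_backward⟩)/2. Slow the switches if forward and negated backward work barely overlap.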